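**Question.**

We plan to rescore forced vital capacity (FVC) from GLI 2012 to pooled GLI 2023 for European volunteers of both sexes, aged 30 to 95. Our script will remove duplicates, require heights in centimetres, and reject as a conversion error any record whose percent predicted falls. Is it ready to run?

**Best answer.** Your last rule assumes that the pool represents the same mixture at every age. When coverage shifts, results follow whatever comes into view. In growing minipigs, a skull opening gradually frames different cortex, so labelled sites seem to vanish.

Here, Europeans, with the largest volumes, dominate the oldest reference data despite each group's constant weight. That probably raises the curve's far end, and your script would discard valid elderly records.

GLI 2023 isn't bounded by the older curves. At average height, it predicts more FVC than GLI 2012 European beyond about 78 in women and 91 in men, so falls there are correct. Replace the rule with a check that each new percentage equals the old percentage × old prediction / new prediction.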